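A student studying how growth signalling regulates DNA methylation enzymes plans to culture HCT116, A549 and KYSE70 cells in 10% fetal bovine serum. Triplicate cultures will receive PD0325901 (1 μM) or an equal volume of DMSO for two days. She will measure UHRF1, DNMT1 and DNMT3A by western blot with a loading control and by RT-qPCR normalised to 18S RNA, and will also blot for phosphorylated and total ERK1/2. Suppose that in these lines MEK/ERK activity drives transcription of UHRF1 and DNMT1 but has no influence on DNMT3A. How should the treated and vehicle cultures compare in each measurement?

I'll follow the signal from the drug to the final number. PD0325901 enters cells readily, and 1 μM is far above the nanomolar concentrations needed to inhibit MEK, even after some is lost to serum binding. Phosphatases then strip ERK of its phosphate while leaving the protein in place. Feedback could restore a little phosphorylation over two days, but probably not much at this dose.

Could the drug be lowering UHRF1 and DNMT1 through another target? It binds an allosteric pocket on MEK and is highly selective. An off-target action would have to rival near-complete blockade of a pathway that, by assumption, drives both genes, so I think that is unlikely to matter.

Once transcription slows, the existing messages decay over hours. The proteins linger longer, and slower division means less dilution, so I wonder whether enough could be left behind to hide the effect. Both would have to survive two days almost intact, yet both undergo regulated degradation. Any G1 arrest should deepen their fall, although it means this experiment alone cannot show that the transcriptional control is direct.

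Finally, the extracted RNA is measured against 18S and the protein against a loading control. Slowly growing cells may hold fewer ribosomes, but 18S remains a fairly steady fraction of total RNA. A modest shift could nudge all three ratios, including DNMT3A, but is unlikely to conceal substantial repression.

I therefore expect treated cultures of all three lines to show much less phosphorylated ERK1/2 than vehicle cultures, with similar total ERK1/2. UHRF1 and DNMT1 should be lower in both mRNA and protein, with the size of the fall varying by line and the protein possibly lagging. DNMT3A mRNA and protein should be essentially unchanged, as should the loading control.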